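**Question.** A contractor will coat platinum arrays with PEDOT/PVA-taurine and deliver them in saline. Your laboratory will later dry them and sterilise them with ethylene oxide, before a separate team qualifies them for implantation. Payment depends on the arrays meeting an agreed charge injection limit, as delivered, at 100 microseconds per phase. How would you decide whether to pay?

**Model answer.** Further processing lies ahead, and a measurement can mislead if it is carried across a treatment that changes the material. Drying and ethylene oxide are indeed likely to lower this coating's injection limit, even if storage capacity initially holds, so a pre-implant baseline must be taken afterwards.

Payment, however, concerns the delivered state, which no subsequent loss can alter. Ordinary testing on receipt answers the question.

Soak the arrays in buffered saline for 24 hours and apply charge-balanced biphasic pulses at the agreed width. Increase the current until the voltage ending the cathodic phase, minus access voltage, reaches −0.6 V against Ag/AgCl. Multiply current by phase width, divide by geometric area, and pay if the result meets the agreed value.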